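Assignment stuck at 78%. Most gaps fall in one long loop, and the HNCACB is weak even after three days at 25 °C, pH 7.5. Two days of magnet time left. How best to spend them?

I would change the sample conditions and stop running the HNCACB. At pH 7.5, an exposed loop is probably losing its amide signals to solvent exchange. Dropping to pH 6.5 slows that tenfold, and cooling helps further. Test an aliquot for precipitation first, especially if you will approach the pI.

Spend the first three hours on HSQCs at pH 6.5, at 25 and 15 °C, with an intermediate pH point to carry assignments across. If new peaks appear, take the best condition and record an HNCA for about 12 hours, a CBCA(CO)NH for 18 and an HN(CO)CA for 8, leaving the rest for an HNCO. Use 30 to 50% nonuniform sampling and put the savings into scans. Check the first planes for loop signals before committing.

If lower pH brings nothing back, suspect conformational exchange and try 35 °C, if the protein tolerates it, or add a known ligand. If the HNCACB is weak throughout and the protein exceeds about 25 kDa, relaxation is the likelier limit. In that case, stay warm and divide the time between the HNCA and HN(CO)CA pair and a nitrogen-edited NOESY.

Should the loop remain invisible, 78% is often enough for binding-site mapping, and selective labelling can fill in essential residues later.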